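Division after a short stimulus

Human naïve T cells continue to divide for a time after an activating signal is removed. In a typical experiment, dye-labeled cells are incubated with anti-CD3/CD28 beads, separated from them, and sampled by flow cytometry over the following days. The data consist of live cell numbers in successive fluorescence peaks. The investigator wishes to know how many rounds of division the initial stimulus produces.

The measurement is best made with IL-2 and its blockers present together. Blockade controls variable endogenous IL-2, but used alone it leaves too few survivors to define the final plateau. A modest supplement preserves cells without prolonging division, despite exceeding the antibodies' neutralizing capacity.

Following 42 hours with one bead per cell and 100 U/mL IL-2, remove the beads, wash twice, and establish baseline counts. Culture in complete medium with anti-IL-2 (MQ1-17H12, 5 µg/mL), the CD25 blocker basiliximab (1 µg/mL), and IL-2 (31.6 U/mL). Include antibodies-only and medium-only controls, and obtain absolute counts daily for four days.

Convert live counts in generation i to cohorts, C_i = N_i/2^i. Their sum follows survival, while the peak of Σ(i × C_i)/ΣC_i over time gives the burst size.

Evidence for these doses is limited to one laboratory. Verify that the supplement raises late cohorts without altering division or Myc decline, and reduce it if division increases. Other cells, antibodies, or stimuli require revalidation. Donor survival comparisons also need the medium-only wells.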